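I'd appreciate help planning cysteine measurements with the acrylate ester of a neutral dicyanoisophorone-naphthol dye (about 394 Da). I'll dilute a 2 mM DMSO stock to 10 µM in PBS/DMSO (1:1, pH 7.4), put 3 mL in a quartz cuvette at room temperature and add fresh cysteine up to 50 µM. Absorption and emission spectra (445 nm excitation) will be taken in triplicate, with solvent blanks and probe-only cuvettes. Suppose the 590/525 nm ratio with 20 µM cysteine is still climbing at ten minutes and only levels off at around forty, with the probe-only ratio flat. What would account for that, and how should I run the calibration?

The natural explanation is that the reaction simply takes about forty minutes under these conditions. Cysteine's thiolate adds to the acrylate, and its amino group then attacks the ester, forming a seven-membered lactam and releasing the red-emitting naphthol dye. Only a small fraction of cysteine is thiolate at this pH, and both reactants are at micromolar concentrations, so tens of minutes at room temperature is reasonable.

A hydrophobic dye can also give slowly changing spectra by aggregating or precipitating. Here, though, 10 µM is only about 4 µg/mL of a small neutral molecule in 50% DMSO, which should dissolve it comfortably. The probe-only cuvette has the same concentration and solvent, and its ratio stays flat. Adding 20 µM cysteine will not appreciably alter the solvent, and the released dye is no more concentrated than the probe was. Aggregation is therefore not a credible cause, and the flat control also excludes significant spontaneous hydrolysis.

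The kinetic explanation holds, so calibrate at a fixed time after the response has levelled off. Add 15 µL of stock per 3 mL, and prepare fresh cysteine standards at, for example, 0, 1, 2, 4, 6, 8, 10, 20 and 50 µM. Lower concentrations can take longer to finish, so follow one low standard over time when choosing the incubation. About 45 to 60 minutes is a sensible starting point. Stagger the additions so that every cuvette is read at the same age and temperature, and keep them capped and dark between readings.

Subtract the solvent blank at each wavelength, plot the triplicate 590/525 nm ratios against cysteine, and fit only the range that is actually linear. Expect flattening at the upper end, because one cysteine consumes one probe molecule and you have only 10 µM probe. Dilute unknowns into the working range and read them after exactly the same incubation.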